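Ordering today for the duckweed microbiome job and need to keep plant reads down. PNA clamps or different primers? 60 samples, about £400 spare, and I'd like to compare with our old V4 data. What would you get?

I'd get the PNA clamps and keep your V4 primers, since changing region would spoil the comparison. Check that the standard plastid and mitochondrial clamps match your duckweed, and get a delivered price, as both could exceed £400. If you can only afford one, buy the plastid clamp. About 5 nmol covers 60 samples in triplicate 25 µl reactions at 1 µM, so allow a little extra for trials.

Start at 0.5 to 1 µM, adding ten seconds at 78°C before primer annealing. Warm the stock to about 60°C before use, because PNA aggregates, and rerun a few old extracts to check for shifts.

Choose 799F/1193R only if the clamps mismatch or cost too much. They're cheap, but need gel purification and limit you to broad taxonomic comparisons. Use plain Taq or order 799F with a phosphorothioate bond between its last two bases, since proofreading can remove the mismatches that exclude chloroplast. This varies, so check plant reads in a few samples first.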